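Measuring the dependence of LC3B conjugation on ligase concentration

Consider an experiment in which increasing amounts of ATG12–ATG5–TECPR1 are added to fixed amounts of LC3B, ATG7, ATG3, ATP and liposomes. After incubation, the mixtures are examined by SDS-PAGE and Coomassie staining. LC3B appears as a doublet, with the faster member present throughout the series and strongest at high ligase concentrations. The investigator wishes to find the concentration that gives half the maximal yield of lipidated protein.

Two different forms of LC3B can occupy the faster position on such a gel. One is membrane-anchored LC3B-II. The other is AMPylated LC3B, a soluble intermediate whose formation requires only ATG7 and ATP. Counting both as product inflates the yield and can suggest activity where there is none. A constant correction is unreliable because efficient conjugation may drain the intermediate. The remedy is to separate the forms physically.

Begin by centrifuging the protein stocks to remove aggregates. Alongside the titration, assemble controls that individually omit ATG3, liposomes and ATP. The first is the most informative, as it permits AMPylation in the presence of membranes while preventing conjugation. ATP omission eliminates both fast species and cannot distinguish them.

After incubation, and before adding any detergent, sediment the liposomes at around 180,000 × g for 30 minutes. Withdraw the entire supernatant without delay. Make pellet and supernatant up to identical volumes in sample buffer, run equal volumes in adjacent lanes, and stain. Measure the bands within the linear range, subtracting local background, and calculate:

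**Lipidation (%) = 100 × fast pellet band / all LC3B bands in pellet and supernatant**

The fast pellet band should depend on ATP, ATG3 and liposomes. Pellets from the no-ATG3 and no-liposome controls reveal background, including adsorption to the tube. Verify membrane recovery with a fluorescent lipid tracer, since liposomes left in suspension lower the estimate. Poor recovery calls for a longer spin or flotation.

Evidence for the overlap comes from long incubations with a TECPR1 ligase, and the intermediate's identity was inferred from its reaction requirements. No general error size is known. Investigators can estimate their own from the fast supernatant band as a proportion of total LC3B. Unfractionated samples suffice when this is negligible throughout the titration, or when the gel demonstrably resolves the two species.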